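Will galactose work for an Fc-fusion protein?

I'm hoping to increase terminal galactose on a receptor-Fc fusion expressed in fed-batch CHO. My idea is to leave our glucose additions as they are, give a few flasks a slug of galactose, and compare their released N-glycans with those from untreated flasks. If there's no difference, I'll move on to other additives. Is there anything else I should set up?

Your glycan readings will reflect both the sugar and how it is fed. With CHO antibodies, galactose can barely register on top of full glucose, yet work when it replaces much of that glucose. Reports from different labs are mixed, and fusion proteins need their own check. Alongside your planned flasks, run replicates receiving 83.3% galactose and 16.7% glucose at each sugar feed, keeping total sugar unchanged by mass or moles (state which). Try successive halvings of the galactose share too, and measure titer. Move on only if neither approach helps.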